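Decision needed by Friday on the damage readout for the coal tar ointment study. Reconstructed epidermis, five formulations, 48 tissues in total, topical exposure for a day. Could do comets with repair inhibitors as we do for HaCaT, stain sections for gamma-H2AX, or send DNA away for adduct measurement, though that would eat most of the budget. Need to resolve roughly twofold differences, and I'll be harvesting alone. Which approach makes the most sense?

I'd use gamma-H2AX on sections, provided the aim is to rank the formulations by DNA damage. One person can fix 48 tissues in a session and score them later, and you can measure the basal layer specifically. Comets would mean dissociating greasy tissues against the clock, and your HaCaT inhibitor conditions would need revalidating in epidermis.

I'd allocate seven tissues to each formulation, seven to ointment base, three untreated and three to a benzo[a]pyrene positive control. That should resolve twofold differences if the coefficient of variation is around 30% and the signal is well above background. If the bases differ, use six per formulation and spread the remaining twelve vehicle tissues across them. Stagger dosing in mixed blocks, and keep everything away from daylight and UV because coal tar is phototoxic.

At harvest, wipe off the ointment and halve each tissue. Fix one half overnight in neutral buffered formalin, and snap freeze the other for storage at minus 80°C. Stain all sections together and score at least 500 basal and lower suprabasal nuclei per tissue, blinded, with the tissue as your replicate. Use a far-red fluorophore, since tar fluoresces. Exclude apoptotic cells and check an adjacent H&E section for toxicity. Add Ki-67 too, because bulky adducts induce gamma-H2AX largely during replication, so a formulation that suppresses proliferation can look deceptively clean.

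The main risk is a weak or saturated response, so if you can get spare tissues, first try the base against your strongest formulation, neat and diluted twofold. If the main study is ambiguous, send frozen halves from just the key groups for adduct measurement. Ask the lab before Friday how much DNA they need.

Go straight to adducts if your conclusion must specifically concern PAH binding to DNA, with postlabelling being well suited to tar mixtures. Comets would only be my choice with a second pair of hands and a dissociation method already working.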